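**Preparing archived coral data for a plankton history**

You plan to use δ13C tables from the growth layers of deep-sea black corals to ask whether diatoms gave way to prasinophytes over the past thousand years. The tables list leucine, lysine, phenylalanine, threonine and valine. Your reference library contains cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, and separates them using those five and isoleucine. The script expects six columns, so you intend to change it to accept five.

**Problem.** The edited script will run and label every layer, but the labels may not support the history you want. In one culture library of these four groups, diatoms and prasinophytes overlap without isoleucine enough to undermine assignment. An apparent succession could then be misclassification. The number of columns is a poor guide, since that library still separates all four groups when lysine is the one left out.

**Cause.** My own view is that isoleucine captures something about these two groups that the other five miss. Other strains or wild plankton might behave differently, so test the references you will actually use.

**Diagnosis.**

1. Subtract each culture's mean δ13C over all six amino acids from its individual values, and fit a linear discriminant model. If the software objects to collinearity, omit one column after centring.
2. Start again from the raw data without isoleucine. Centre over the five that remain and refit.
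3. Cross-validate both models.
4. Compare how often diatoms are called prasinophytes and prasinophytes are called diatoms. Give these errors the most weight, as success with dinoflagellates and raphidophytes can make the total look reassuring.

**Remedy.** If your pair stays distinct, centre the coral layers over the same five and use the refitted model.

If it overlaps, ask the archive's contributors whether they have usable isoleucine values, or whether skeleton remains for analysis. Confirm this before building the project around their records. With all six in hand, centre cultures and layers over the six and use the full model.

If isoleucine cannot be obtained, you can still centre each layer over five and compare older and younger layers one amino acid at a time. This can reveal a change, though it does not identify the plankton involved. In that case, report the changes in centred values and leave diatoms and prasinophytes unassigned.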